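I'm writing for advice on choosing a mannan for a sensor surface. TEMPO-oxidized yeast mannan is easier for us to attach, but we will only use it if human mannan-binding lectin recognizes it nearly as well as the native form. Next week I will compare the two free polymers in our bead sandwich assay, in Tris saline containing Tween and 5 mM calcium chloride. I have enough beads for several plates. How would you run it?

Spend those plates on full dilution curves of both polymers at 5, 30 and 100 mM calcium, with matching washes and detection buffers. Although 5 mM dwarfs the carboxylate concentration, it can unfairly penalize oxidized mannan. From 30 mM upward, you may recover some, but not all, of its signal.

For each buffer, calculate how many times more oxidized polymer gives the same unsaturated, blank-subtracted response. Where that ratio levels off, you have the loss calcium cannot reverse. Supporting evidence is limited, so also check your sensor's working calcium level before choosing.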